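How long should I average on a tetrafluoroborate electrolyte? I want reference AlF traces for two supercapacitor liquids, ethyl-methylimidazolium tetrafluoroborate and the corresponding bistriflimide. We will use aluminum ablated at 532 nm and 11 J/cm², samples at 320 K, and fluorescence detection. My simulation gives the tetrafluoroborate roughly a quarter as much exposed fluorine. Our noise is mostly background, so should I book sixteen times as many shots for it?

You should not need them. Your noise arithmetic is right, but it assumes that AlF is proportional to exposed fluorine, and that fails across these anions. Under your conditions, tetrafluoroborate gives about as much signal as bistriflimide with only a third to a sixth of the simulated exposure.

Before booking, switch back and forth between your two electrolytes at 11 J/cm² with the detector settings fixed. Integrate each background-subtracted trace and calculate R, the tetrafluoroborate signal divided by the bistriflimide signal. With background-dominated noise, multiply your bistriflimide shot count by 1/R². Your simulation predicts R near 0.25, but expect something near 1.

If both traces are too faint, going to 42 J/cm² roughly triples them, though it may make the probe less selective for the surface. Also, equal signals would not show that the two surfaces expose equal amounts of fluorine. That claim would need a separate measurement, such as low-energy ion scattering.

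Pencil in equal time for the two liquids and adjust it using your measured R.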